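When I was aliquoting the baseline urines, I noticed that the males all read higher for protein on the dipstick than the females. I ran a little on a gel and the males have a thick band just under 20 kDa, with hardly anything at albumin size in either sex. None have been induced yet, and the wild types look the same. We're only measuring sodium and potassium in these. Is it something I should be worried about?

No, that's normal for mice. The band is almost certainly major urinary proteins, which run at about 18 to 20 kDa. They are made in the liver, pass readily through the glomerulus and are used in scent marking. Testosterone drives their production, so adult males excrete several times more than females and commonly read higher on dipsticks. Seeing the same pattern in wild types, with hardly any albumin, fits healthy kidneys.

They won't interfere with sodium or potassium measurements by flame photometry or ion-selective electrode, so carry on aliquoting as planned. If you ever want to check for glomerular leak after induction, use an albumin-to-creatinine ratio compared within each sex, as dipsticks are a poor guide in mice.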